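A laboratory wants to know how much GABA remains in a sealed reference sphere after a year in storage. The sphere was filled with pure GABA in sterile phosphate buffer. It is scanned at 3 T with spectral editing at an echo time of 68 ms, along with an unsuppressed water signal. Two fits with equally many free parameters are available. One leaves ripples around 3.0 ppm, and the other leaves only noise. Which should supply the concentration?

Editing subtracts two acquisitions, so the difference contains everything the editing pulse affects, plus any artefacts. Near 3 ppm, a brain spectrum can be written as

y = aG + M + X + noise,

where G is the GABA shape, a is its amplitude, M is the macromolecule signal and X is an unexplained feature at 3.2 ppm. Fitting G alone, with adjustable width, gives

residual = (aG − fitted GABA) + M + X + noise.

In tissue, an oversized, broadened GABA curve can cancel much of M + X, so the residual shrinks while the estimate worsens.

This sphere holds only GABA and buffer. There are no macromolecules and no tissue signal at 3.2 ppm, so

residual = (aG − fitted GABA) + noise.

Reducing the residual now brings the fitted curve towards the true one, and ordinary least squares applies. Choose the fit that leaves only noise. Convert its amplitude to concentration against water, with the usual allowances for proton number, editing efficiency and relaxation, and compare that with the filling concentration.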